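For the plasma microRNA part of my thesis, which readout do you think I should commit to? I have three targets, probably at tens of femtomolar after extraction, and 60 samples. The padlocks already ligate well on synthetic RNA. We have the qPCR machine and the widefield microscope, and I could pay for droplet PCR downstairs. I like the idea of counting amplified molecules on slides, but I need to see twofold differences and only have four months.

I'd commit to qPCR. At 10 fM you have about 6,000 copies per microlitre, and twofold is one cycle, which good replicates resolve. Slide counting could consume all four months in optimisation.

1. Spend two weeks testing padlock ligation followed by qPCR across the junction. Start with about 1 nM padlock and SplintR ligase, and keep the ligation to a tenth of the PCR volume.
2. Run synthetic standards from 1 fM to 10 pM in carrier RNA, plus spiked plasma extract, no-target and no-ligase controls. Aim for pooled plasma at least three cycles ahead of the blanks, with replicate standard deviations under 0.3 cycles.
3. Extract equal plasma volumes, typically 200 µL, adding cel-miR-39 after the lysis reagent. Measure a couple of stable endogenous references too.
4. Run the samples in triplicate, mixing groups across batches and putting the same pool on every plate.

If padlock background fails that pilot, switch straight to commercial stem-loop or LNA RT-qPCR assays. Start there if padlocks aren't essential to the thesis. Droplet PCR is worth paying for if a target is too scarce or inhibited for reproducible qPCR, though it won't remove ligation background.

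Check haemolysis and plasma spinning histories first, because red cells and residual platelets can easily create a twofold difference.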